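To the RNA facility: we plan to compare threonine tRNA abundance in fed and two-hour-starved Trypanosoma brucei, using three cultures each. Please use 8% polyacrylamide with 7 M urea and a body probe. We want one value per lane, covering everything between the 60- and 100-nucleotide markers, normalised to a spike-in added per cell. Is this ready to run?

Your samples may give closely spaced bands, and such bands need not lie in order of length, possibly because some folding survives the denaturant. On this gel, starved cells' CCA-less threonine tRNA runs above the intact form despite being three nucleotides shorter. Anyone reporting the two separately must identify them by their 3′ ends, or risk exchanging them.

That error requires a separate label for each band, however, and you have asked for their sum. Both fall inside your window and both bind the body probe, so their order cannot change your result.

The plan is ready. We will draw the same box across that size range in every lane, subtract background, divide by the spike-in signal, and send you the six values.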